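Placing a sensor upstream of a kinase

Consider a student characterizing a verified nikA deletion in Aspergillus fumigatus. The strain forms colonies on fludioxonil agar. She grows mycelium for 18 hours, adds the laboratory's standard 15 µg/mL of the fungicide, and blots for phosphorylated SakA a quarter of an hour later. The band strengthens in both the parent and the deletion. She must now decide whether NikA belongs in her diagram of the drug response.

A concentration becomes interpretable once it is divided by the wild-type IC90, the dose that inhibits growth by 90%. For fludioxonil this is roughly 0.1 µg/mL, which puts the standard treatment at about 150 times the IC90. In mycelium of this age, signaling can be expected to need NikA at 1 and 10 times the IC90, yet partly bypass it around 100 times. Erasing NikA from the diagram would therefore be premature.

The proper test starts with measuring the parent's IC90. Expose both strains to vehicle and to those three multiples, then assay phosphorylation and target transcripts. Compare each strain with its own vehicle sample and with the untreated parent, because the deletion can raise resting phosphorylation. If the mutant stays flat at the lowest doses that clearly activate the parent, NikA is required over that range. A response to osmotic shock confirms that the mutant's pathway still works.

The bypass is poorly understood, and its threshold is not universal. A new medium, culture age or exposure time calls for a new dose series.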